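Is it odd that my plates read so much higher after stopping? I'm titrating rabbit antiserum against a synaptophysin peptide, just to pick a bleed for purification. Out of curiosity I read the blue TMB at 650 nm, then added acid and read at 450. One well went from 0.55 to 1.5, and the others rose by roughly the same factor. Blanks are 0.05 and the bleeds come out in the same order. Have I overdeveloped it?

No, that's normal, and nothing here suggests overdevelopment. Acid converts the blue TMB product to a yellow form that absorbs more strongly, so readings typically rise two- to threefold. Your 2.7-fold increase, with low blanks and the same ranking, is just what you'd expect.

Use the 450 nm readings and compare the bleeds by the dilution that gives half-maximal signal, or a fixed OD on the sloping part of the curves. Leave out any wells above your reader's linear range, often around 2.5 to 3. Take the bleed with the highest titer, and if two are close, choose the later one, which usually has higher affinity, or pool them.

If you want the antibody for blots or staining, try the best two bleeds on brain lysate before purifying, looking for a band near 38 kDa. The best peptide titer doesn't always give the best recognition of the protein.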